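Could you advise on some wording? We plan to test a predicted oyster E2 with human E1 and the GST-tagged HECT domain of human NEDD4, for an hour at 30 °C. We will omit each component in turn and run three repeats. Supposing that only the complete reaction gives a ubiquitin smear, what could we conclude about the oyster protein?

Your controls take away entire ingredients, whereas your interest is in one thing an ingredient does. Such comparisons award that one action every consequence of the addition. Plant breeders meet this when they shake stem pieces in a chromosome-doubling drug: shaking in solvent-containing medium alone can yield doubled shoots, possibly through stress, and the drug gets the credit.

Your equivalent of the shaking is having the oyster protein in the tube, whether or not it carries ubiquitin. You could call an inactive protein an enzyme, three times over. Truncated HUWE1, another HECT ligase, can give a smear with an E2 variant lacking the catalytic cysteine, yet none without E2. That evidence is slender, and for NEDD4 it is only grounds for suspicion.

As planned, you could write that conjugate formation requires the E2 preparation, whose catalytic role is untested. To claim transfer, first mix 2.5 µM E2, 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes. Look for a reduction-sensitive band about 8.5 kDa above the E2. Then mutate its catalytic cysteine to alanine, confirm folding and loss of charging, and check that this version, at equal concentration, fails to support the smear.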